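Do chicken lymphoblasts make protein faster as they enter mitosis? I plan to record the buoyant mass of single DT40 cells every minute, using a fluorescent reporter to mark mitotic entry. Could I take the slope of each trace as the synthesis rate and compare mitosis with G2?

The slope alone can mislead, because in ATCC L1210 mouse cells swelling contributes to an early mitotic rise. First compare your peak early mitotic and peak late G2 rates, since averaging through metaphase can hide a rise. Without one, there is no excess to explain.

With one, repeat in 10 µM EIPA, confirming suppressed swelling and preserved G2 growth. Measure prophase translation in both conditions. A surviving rise makes biosynthesis more plausible. If both fall, the cause is unresolved. If only the rise disappears, call it EIPA-sensitive and probably swelling-related, and report translation separately.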